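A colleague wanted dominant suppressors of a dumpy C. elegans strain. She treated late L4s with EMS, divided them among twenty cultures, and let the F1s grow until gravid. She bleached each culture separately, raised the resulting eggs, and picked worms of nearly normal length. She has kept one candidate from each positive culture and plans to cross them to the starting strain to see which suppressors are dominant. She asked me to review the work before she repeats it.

A search for dominant suppressors using L4 parents makes me check which generation was picked. EMS lesions can take several divisions to become mutations, so late treatment can produce F1s with mutant body tissues and a normal germline. If those F1s are chosen for their appearance, some will fail to breed true. Treating at about L2 is the remedy in that design.

Her candidates, however, hatched from eggs taken out of gravid F1s. They are F2s, and the mutations they inherited have already travelled through an F1 germline. Each such mutation is present throughout the animal, whether it is dominant or recessive. There is no reason here to move the treatment earlier.

She should repeat the screen with late L4s, keeping the cultures separate and counting one independent line from each. The planned follow-up is also right. After confirming the phenotype in each line's progeny, she should cross it to the unsuppressed dumpy strain and examine verified cross progeny. If those heterozygotes are longer than the starting strain, the suppressor acts dominantly.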